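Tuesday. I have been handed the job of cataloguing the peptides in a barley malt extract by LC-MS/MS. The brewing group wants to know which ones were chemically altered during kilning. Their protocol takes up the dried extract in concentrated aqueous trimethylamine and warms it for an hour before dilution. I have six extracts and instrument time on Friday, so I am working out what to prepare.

I could blame every mass shift on the kiln, but the base might create one. Trimethylamine, however fresh, can contain formaldehyde, which adds 12.000 Da to N-termini. Switching to triethylamine or tripropylamine would just risk +26 or +40 instead. I will scavenge the aldehyde with n-propylamine, at 7–9 mol% of the trimethylamine, for 20 minutes at room temperature before the extract goes in. Evidence in mixtures like mine is thin, so I will search for variable N-terminal +12.000 in treated, untreated and trimethylamine-free portions. Anything confined to the untreated portion points to our bottle.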